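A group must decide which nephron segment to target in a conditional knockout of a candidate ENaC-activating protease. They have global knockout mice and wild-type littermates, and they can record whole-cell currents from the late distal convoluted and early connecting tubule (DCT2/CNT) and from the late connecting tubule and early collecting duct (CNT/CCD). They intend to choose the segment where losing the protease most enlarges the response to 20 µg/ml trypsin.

**1. Why could ratios of final to initial current point to the wrong segment?**

CNT/CCD current creeps upward unaided, which can pass for activation. True activation usually peaks within 3–5 minutes and then wanes, so a final reading can also undersell a responsive segment.

**2. What should the group measure instead?**

They should obtain the amiloride-sensitive current, ΔI, every two minutes by repeatedly washing out and restoring 4 µM amiloride. After two baseline cycles, they add trypsin at time zero and calculate R = ΔI(+3 min)/ΔI(−1 min), however weak the response. Separate cells undergo a mock exchange for each segment and genotype. Each treated cell's corrected effect is its R minus the matching mock mean.

**3. How does this inform the choice of target?**

Within each segment, they compare corrected effects between knockout and wild type. A clearly larger genotype difference favors that segment. They should inspect absolute currents before committing, since small CNT/CCD baselines make ratios noisy. The comparison concerns trypsin-activatable current and does not give the fraction of incompletely cleaved channels.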